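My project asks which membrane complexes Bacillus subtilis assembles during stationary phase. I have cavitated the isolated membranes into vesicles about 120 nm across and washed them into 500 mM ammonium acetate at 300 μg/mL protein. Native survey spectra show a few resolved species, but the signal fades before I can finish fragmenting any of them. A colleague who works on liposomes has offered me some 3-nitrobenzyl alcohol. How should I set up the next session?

Sparse, fading spectra can arise when crowded vesicles release few complexes and aggregate in the emitter. Add plain glycerol to 5% (v/v), since it both supercharges gently and stabilizes membranes. Your colleague's stronger reagent is meant for dispersing up to 1,000 lipids per protein. You probably have just 30–50, and you also need a durable spray. Regard 5% as a lightly tested starting value. Spray aliquots with and without it under matching conditions, checking that extra complexes appear without collision-cell activation and that the signal survives a complete fragmentation run.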